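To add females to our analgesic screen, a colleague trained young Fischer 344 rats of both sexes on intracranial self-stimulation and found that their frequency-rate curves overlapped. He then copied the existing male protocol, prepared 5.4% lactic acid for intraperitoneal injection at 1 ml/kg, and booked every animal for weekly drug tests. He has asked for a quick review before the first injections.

Do not give the females 5.4%. One injection may almost stop their responding and leave it below baseline two weeks later, harming them and invalidating subsequent tests. Overlapping baselines do not predict acid sensitivity. Work upward from low concentrations in a few rats per sex, choosing those that lower maximal rate partially and comparably. Females will probably need about 1.8%, a third of the male level. Confirm return to original baseline before retesting, and analyze each sex separately. Recovery evidence is scant and other laboratories' findings vary, so check the ratio in your pilot.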